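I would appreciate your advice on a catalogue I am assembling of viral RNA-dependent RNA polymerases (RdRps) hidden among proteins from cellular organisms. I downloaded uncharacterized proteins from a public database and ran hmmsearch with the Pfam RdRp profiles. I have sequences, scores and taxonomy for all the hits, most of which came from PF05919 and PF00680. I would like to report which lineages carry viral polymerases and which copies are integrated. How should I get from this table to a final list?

Your first job is to find out how many of those hits are reverse transcriptases (RTs). The two profiles dominating your table have had RT relatives in their source alignments, and genomes are full of such proteins. A good score shows resemblance to the training sequences, whatever the profile is called, so raising the threshold will not reliably help. With a permissive search, be prepared to lose most of your list.

Start with the models, where your effort will matter most. Infer a tree from each source alignment and use characterized members to tell the RdRp groups from the RT groups. If both are present, train separate profiles on them. For any clean alignment, skip that split but keep a comparison against RTs.

Then rescore everything. Subtract each protein's RT bit score from its RdRp bit score and keep it only if the answer is positive. Reserve some known RTs and RdRps from training, run them through the whole procedure, and let their differences show which margins should be labelled unresolved. Prescreen any uncharacterized proteins used as negative controls, because some may be real RdRps.

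Clean up by excluding anything with a strong RT match in BLAST or an RT-like core in PalmScan. After that, demand at least two of these findings:

- PalmScan identifies an RdRp core.
- Foldseek scores the predicted structure above 100 bits against an RdRp.
- BLASTP scores it above 50 bits against a known RdRp.
- Its RdRp HMMER domain score exceeds 50.
- Its branch length to the nearest known RNA virus is under 1.5, with RTs included in the tree.

Treat those as working cutoffs on correlated evidence. Publish the count at every stage, and draw your lineage summary from the final set. Integration is a separate claim, for which you will need host flanking DNA.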